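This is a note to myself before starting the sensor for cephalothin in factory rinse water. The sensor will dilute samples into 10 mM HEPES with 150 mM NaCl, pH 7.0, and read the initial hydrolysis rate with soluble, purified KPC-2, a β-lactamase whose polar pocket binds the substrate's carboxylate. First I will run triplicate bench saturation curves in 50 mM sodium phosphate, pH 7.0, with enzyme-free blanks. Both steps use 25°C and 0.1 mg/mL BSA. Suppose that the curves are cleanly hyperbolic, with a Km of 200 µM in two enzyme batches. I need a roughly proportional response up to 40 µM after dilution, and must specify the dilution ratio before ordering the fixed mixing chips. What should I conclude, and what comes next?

Taken at face value, a Km of 200 µM is adequate. At 40 µM the rate would fall about 17% below the line extrapolated from low concentrations, which is roughly proportional. The issue is whether that Km belongs to the enzyme under sensor conditions.

Temperature, pH and BSA are matched, so they offer no reason for a shift. The enzyme is soluble in both steps, which removes immobilisation effects. Blanks cover spontaneous hydrolysis, and agreement between batches makes a faulty preparation unlikely. Ionic strength differs only modestly, at about 0.11 M on the bench and 0.15 M in the sensor.

The identity of the anion is harder to dismiss. A polar pocket that binds a carboxylate is a plausible site for phosphate, and at 50 mM phosphate outnumbers substrate 250-fold at the measured Km. Even weak binding would compete. A competitive inhibitor leaves the curve perfectly hyperbolic and raises the apparent Km equally in every batch, so neither clean fits nor replication would expose it.

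For illustration, a phosphate inhibition constant near 17 mM would inflate Km fourfold. The value without phosphate would then be 50 µM, and the response at 40 µM would fall about 44% below proportionality. The sensor would look more sensitive at low concentrations but flatten within its intended range, and a fixed chip could not supply the extra dilution. Chloride or the HEPES sulfonate might also occupy the pocket and offset some of this. Phosphate competition is therefore a credible risk of unknown size, and no correction factor can be calculated from the present curves.

The supported conclusion is only that the apparent Km is 200 µM in 50 mM phosphate. The chip order should wait for a saturation curve in the actual HEPES, NaCl and BSA mixture, with points extending well below 40 µM. If Km remains near 200 µM or higher, the planned range stands. If it is lower, the dilution should be increased so that the strongest expected rinse sample lands at about one fifth of the new Km.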